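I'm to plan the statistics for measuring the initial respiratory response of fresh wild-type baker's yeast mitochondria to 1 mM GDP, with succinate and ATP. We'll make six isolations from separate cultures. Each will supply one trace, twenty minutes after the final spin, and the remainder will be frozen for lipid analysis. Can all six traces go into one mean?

I'd be treating measurements on freshly made material as interchangeable. That fails when a preparation changes once, early on, and the average mixes readings from before and after. GDP stimulation can do this, dropping from about 2.3-fold in a stock's first trace to about 1.25-fold in later ones.

But mixing those states requires traces with different histories. Mine will all be first traces, at the same age, and the initial response is what we want.

I'll subtract each baseline from the rate after GDP and report the mean and standard deviation of all six, as independent biological replicates.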